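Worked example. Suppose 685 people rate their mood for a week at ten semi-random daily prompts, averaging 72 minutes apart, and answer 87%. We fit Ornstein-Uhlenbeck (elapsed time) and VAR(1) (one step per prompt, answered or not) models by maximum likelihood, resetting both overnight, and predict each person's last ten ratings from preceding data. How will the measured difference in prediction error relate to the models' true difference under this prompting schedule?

Forward prediction testing was developed for series in which the past is available for fitting and the held-out observations represent the occasions to be predicted. It relies on having no leakage from the future and on scoring both models against the same targets. It does not require either model to be correct. These conditions hold here, and counting unanswered prompts as steps and resetting both models overnight avoids giving either an accidental handicap.

One concern is that mood ratings are noisier than the physical trajectories for which Ornstein-Uhlenbeck models were devised. Independent noise in a target rating adds the same amount to both expected squared errors, so it cancels in their difference. Noise in earlier ratings can distort the fits, particularly the Ornstein-Uhlenbeck fit at short gaps, as can having only about 50 to 60 training observations. Those costs are part of how well each fitted model really predicts such ratings, however, so the comparison should include them.

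Another concern is that the missing 13% may involve unusual moods. The overall difference is 0.87 times the difference at answered prompts plus 0.13 times that at missed ones. To cancel the observed advantage, the missed prompts would need an opposite advantage nearly seven times as large. That is unlikely unless the models are practically tied.

The measured difference should therefore be an approximately unbiased estimate of the true difference in predictive error for these fitted models under this schedule. Ten predictions give a noisy result for an individual, but averaging paired differences over 685 people gives a standard error of about one twenty-sixth of their between-person standard deviation. The result describes forecasts made from roughly a week of ratings, and does not establish whether mood itself evolves continuously.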